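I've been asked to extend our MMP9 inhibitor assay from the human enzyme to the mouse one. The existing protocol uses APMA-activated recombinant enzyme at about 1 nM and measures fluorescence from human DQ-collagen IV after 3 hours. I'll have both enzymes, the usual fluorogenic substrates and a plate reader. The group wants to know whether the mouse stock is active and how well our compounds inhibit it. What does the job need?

A straight swap could have me reporting a dead mouse stock when it is active. Human MMP9 digests this collagen at 1 nM, but I should expect no usable signal from mouse MMP9, even if it cleaves gelatin and peptide. That is bench knowledge without an established explanation. Inhibition calculated from such a plate would be noise, so I need a substrate that the mouse enzyme cleaves.

First I'll activate both full-length enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

My default will be 25 µg/ml DQ-gelatin, read at 30 minutes at 485/520 nm, starting with 1 nM mouse or 0.25 nM human enzyme. Alternatively, I can take linear slopes on 20 µM QXL 520/5-FAM peptide at 37°C and 494/521 nm, with 0.15 nM mouse or 0.06 nM human enzyme.

If the group needs collagen IV, I'll run both enzymes at 1 nM on both DQ substrates with no-enzyme blanks. The collagen will be at 25 µg/ml, read at 495/515 nm after 3 hours at 37°C. Gelatin cleavage alone won't tell me that the two stocks are equally active, so I'll add a mouse dose that matches or exceeds the initial human gelatin rate.

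Should the human enzyme cleave only gelatin, I'll examine the collagen and the reader. Should the mouse enzyme cleave collagen, I'll adopt the dose that does it. Mouse activity on gelatin alone means staying with gelatin or peptide, and activity on neither means reactivating or replacing the stock. Without time for this check, I'll simply use gelatin.

Finally, wherever the uninhibited signal stands clearly above the blank, I'll titrate the compounds and report 100 × [1 − (inhibited − blank) / (uninhibited − blank)], naming the substrate beside each result.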